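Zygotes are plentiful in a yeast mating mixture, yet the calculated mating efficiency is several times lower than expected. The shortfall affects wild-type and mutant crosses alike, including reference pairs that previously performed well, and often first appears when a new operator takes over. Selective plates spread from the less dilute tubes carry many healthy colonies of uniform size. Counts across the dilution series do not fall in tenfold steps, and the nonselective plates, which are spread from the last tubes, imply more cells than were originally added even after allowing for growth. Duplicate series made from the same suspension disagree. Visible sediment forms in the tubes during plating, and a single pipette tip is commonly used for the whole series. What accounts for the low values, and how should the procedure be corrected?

The low values most likely come from dilution error. A reused tip carries extra cells down the series, inflating the total counted from the last tubes. Diploids are counted from earlier tubes, where the error is smaller, so the ratio falls. Settling and clumping add the disagreement between duplicates. Abundant zygotes and equally affected reference crosses indicate that mating itself is fine.

Correct the procedure as follows:

1. Disperse the mixture by vortexing hard, adding brief, mild sonication if clumps remain under the microscope.
2. Transfer 100 µL into 900 µL with a fresh tip at every step, and check the operator's pipetting by weighing water.
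3. Vortex each tube immediately before every transfer and plating, since yeast settle within minutes.
4. Plate 100 µL from two or three adjacent dilutions and count plates with 30 to 300 colonies. Where possible, spread both media from the same tube so that dilution errors cancel.
5. Accept a run only when counts fall roughly tenfold, duplicate series agree, and totals are consistent with a hemocytometer count.

To confirm the cause, dilute one reference mixture by the old and corrected methods side by side. The total should drop and the efficiency recover. Repeat the affected assays, because the error is too variable to correct afterward.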